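Checking ribosomal RNA for fragments is supposed to show whether an RNA-cutting Cas13d enzyme damages bystanders. However, one enzyme leaves that RNA whole while disturbing many genes, possibly because it prefers other substrates. Loss of an untargeted fluorescent reporter exposes it.

Similarly, T cells can recognise normal cells while making almost none of the cytokine TNFα. Granule release gives them away, probably because it needs less stimulation. In both cases, activity missed through one consequence shows through another.

**Exercise.**

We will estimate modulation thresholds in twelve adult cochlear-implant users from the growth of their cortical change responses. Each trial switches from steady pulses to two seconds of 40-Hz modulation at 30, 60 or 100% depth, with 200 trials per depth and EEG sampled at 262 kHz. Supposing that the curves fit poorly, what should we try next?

**Solution.** Every point on these curves relies on a single kind of reaction, and real activity may not produce it. Like ribosomal fragments or TNFα, the change response can be absent when the thing sought is present. Below full depth it usually is, for reasons unknown. Trying another fitting function would still give inflated or indeterminate thresholds, and make listeners seem insensitive.

Turn to the modulated portion of the same trials and test for a 40-Hz steady-state response, which often persists at shallow depths. First establish that it comes from the brain, because implant artifact can also pass a significance test. Take the mastoid opposite the implant and interpolate over each pulse before filtering. Add five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz, and derive latency from the phase slope. A value near zero makes that person unmeasurable. With 30–50 ms, accept the shallowest significant depth as an upper limit on the encoding threshold.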